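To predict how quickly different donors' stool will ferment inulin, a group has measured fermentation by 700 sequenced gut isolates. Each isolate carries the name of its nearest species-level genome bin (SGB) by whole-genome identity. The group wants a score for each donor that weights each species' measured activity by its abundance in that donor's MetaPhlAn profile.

The score sums activity times abundance, so both factors must describe the same organism. Activity is indexed by genome similarity, but abundance is indexed by marker detection. These can disagree throughout a bin, even with matching databases, multiplying its activity by zero or by another organism's abundance.

Finding the right index therefore requires running the profiler. Simulate reads separately from several genomes in every bin, and profile them exactly like the stool. Adopt consistent alternative labels binwide, resolve mixed bins member by member, and label genomes failing the identity cutoff the same way. Then calculate the sum.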